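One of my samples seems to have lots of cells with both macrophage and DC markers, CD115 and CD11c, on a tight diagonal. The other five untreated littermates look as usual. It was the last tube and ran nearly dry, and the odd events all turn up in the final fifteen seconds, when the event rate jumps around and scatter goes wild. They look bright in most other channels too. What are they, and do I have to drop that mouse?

Those are almost certainly artefacts from air drawn in as the tube ran dry, and you shouldn't need to drop the mouse. Bubbles and unstable flow produce spurious signals across many detectors at once, which explains the tight diagonal, wild scatter and erratic rate. Real CD115+ CD11c+ cells do exist in the peritoneum, but they would appear throughout the run.

Plot time against scatter and then against a fluorescence channel, and keep only the stable stretch, ending a few seconds before the rate starts to jump. Put that gate ahead of your usual scatter, singlet and viability gates. The diagonal should disappear, leaving a sample that resembles its littermates. Apply the same stability rule to all six files and note the trim.

I'd only exclude the sample if too few cells remain for your rarest population (100 events gives about 10% counting error). If you calculate absolute numbers, use the beads or volume from the retained interval only.

Next time, set a stopping volume or time that leaves about 50 µl in the tube. As this was the last sample, let the next user know that the instrument may need a prime to clear the air.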